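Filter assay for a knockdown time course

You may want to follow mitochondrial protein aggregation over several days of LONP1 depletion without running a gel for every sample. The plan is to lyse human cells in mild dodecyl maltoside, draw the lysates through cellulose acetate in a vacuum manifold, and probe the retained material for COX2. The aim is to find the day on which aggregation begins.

The customary assay counts everything retained from a gentle lysate as aggregate, without testing how readily it disperses. In spin assays of LONP1-depleted human cells, sonication reduces insoluble COX2 but leaves CLPX and TID1 insoluble. Whether filters behave alike is unproven, so start with sonication and verify it by centrifugation.

1. Extract depleted and control cells from each day in 1.5% dodecyl maltoside for 30 minutes on ice. The controls define background retention.
2. Save an untreated aliquot for comparison, then sonicate the rest in detergent with eight 5-second pulses on ice. Do this before filtering, so that retained material has faced the challenge.
3. Filter equal cell equivalents. Measure total COX2 separately, because it drops during depletion.
4. Spin parallel aliquots at 20,000 × g for 20 minutes at 4°C and blot both fractions, since filters and centrifuges may capture different particles. CLPX should stay in the knockdown pellet. Otherwise, try less power first.

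Date the onset of strong insolubility only from an excess over control that survives sonication and is confirmed in the pellet.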